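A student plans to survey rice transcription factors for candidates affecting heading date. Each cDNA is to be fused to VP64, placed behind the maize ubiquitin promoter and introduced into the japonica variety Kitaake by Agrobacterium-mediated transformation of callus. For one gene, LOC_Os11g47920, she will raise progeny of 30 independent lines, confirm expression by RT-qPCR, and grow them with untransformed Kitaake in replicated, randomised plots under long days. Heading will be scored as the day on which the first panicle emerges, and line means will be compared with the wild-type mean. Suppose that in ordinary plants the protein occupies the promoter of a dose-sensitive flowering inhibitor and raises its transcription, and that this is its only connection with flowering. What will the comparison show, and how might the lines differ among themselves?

The lines should head later on average than wild-type Kitaake. Strong expressers should show the longest delays, until the promoter saturates, while weak or silenced lines should head near the normal date.

Extra fusion protein will occupy the inhibitor's promoter more fully and raise its transcription, and more inhibitor means later flowering. Insertion site and copy number vary between lines, giving a range of doses. Could VP64 create an effect foreign to the rice protein? That would matter if the protein normally repressed its target or bound without activating it. Here it already activates its only flowering target, so VP64 may enlarge the delay, but the direction reflects its natural role.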